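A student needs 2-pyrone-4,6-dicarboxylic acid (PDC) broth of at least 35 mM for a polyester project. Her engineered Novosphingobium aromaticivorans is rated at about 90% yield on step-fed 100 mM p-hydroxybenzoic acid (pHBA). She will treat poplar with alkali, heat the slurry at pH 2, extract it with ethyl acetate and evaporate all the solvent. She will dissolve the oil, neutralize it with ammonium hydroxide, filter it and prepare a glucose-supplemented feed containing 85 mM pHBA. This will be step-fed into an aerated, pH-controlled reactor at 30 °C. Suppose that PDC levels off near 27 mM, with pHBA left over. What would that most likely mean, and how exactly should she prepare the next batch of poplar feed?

It helps to do the arithmetic first. At 90% yield, 85 mM pHBA could give about 76 mM PDC before dilution by the starting culture. Reaching 35 mM therefore requires feed to make up at least 46% of the final volume. Dilution alone could produce 27 mM, but healthy cells would then have used up the pHBA. A plateau with substrate remaining means conversion has stalled.

The strain's rating makes pHBA or PDC toxicity a weak explanation, since it handles a stronger feed delivered in the same way. Aeration, pH control and glucose cover the usual process limits, and the ethyl acetate has been evaporated. The main difference left is what else comes out of the wood.

Alkali releases pHBA from poplar, but it also strips abundant acetyl groups from hemicellulose and frees other phenolics. At pH 2, acetic acid and those phenolics follow pHBA into ethyl acetate. They are less volatile than the solvent, so evaporation can leave much of them behind. Notice that she obtains an oil, whereas pure pHBA is a crystalline solid. Neutralizing turns the extra acids into soluble ammonium salts, which pass through the filter. Each feed step can then add inhibitors until the cells stop working, and a more concentrated crude feed would only deliver them faster.

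She need not identify the culprit to remove it. Because pHBA dissolves well in hot water but only at a few grams per litre in cold, it can be crystallized while acetic acid and much of the other material stay dissolved.

The likeliest cause is inhibition by co-extracted compounds, though I am only moderately sure and cannot single out acetate. Next time, dissolve the oil in near-boiling water, about 15 mL per gram of pHBA, filter hot, chill, and collect and rinse the crystals with ice-cold water. Neutralize these with ammonium hydroxide, make up to an assayed 85 mM with glucose, filter, and step-feed until feed forms at least 55% of the final volume.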